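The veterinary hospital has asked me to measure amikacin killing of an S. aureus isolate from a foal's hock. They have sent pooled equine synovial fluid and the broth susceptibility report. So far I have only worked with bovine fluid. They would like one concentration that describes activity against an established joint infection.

I'll time the amikacin by aggregate size. Infected joints can carry microscopic aggregates or visible clumps, and a single convenient dosing time could hide a difference in killing. At 10^5 CFU/ml, 37°C and 200 rpm, my starting guesses are 6 hours for 5–30 µm aggregates and 9 for clumps. Reports conflict, so I'll first image this isolate in the equine fluid and final plates before, at and after 6 hours. Then I'll dose separate cultures at each size, disperse before counting, and quote one concentration only if both agree.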